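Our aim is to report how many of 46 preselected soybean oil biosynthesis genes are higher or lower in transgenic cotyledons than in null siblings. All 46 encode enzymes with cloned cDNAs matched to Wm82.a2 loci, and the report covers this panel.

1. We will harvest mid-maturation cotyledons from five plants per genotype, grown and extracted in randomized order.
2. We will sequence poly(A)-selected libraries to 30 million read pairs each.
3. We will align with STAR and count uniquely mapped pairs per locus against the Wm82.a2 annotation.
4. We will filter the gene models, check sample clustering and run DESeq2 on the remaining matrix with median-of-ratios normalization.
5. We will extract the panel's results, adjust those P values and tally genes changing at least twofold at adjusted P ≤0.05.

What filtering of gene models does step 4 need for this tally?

The tally concerns 46 genes chosen in advance, and step 5 adjusts only their P values. That removes the usual reason for an expression filter, which is to keep thousands of barely detected genes from adding to the testing burden.

I can see little to gain from raising a minimum count. Dropping a few weak panel members would ease the correction only slightly, while a stricter rule could discard a gene that is silent in one genotype and expressed in the other. That would be among the changes you most want to count. Genes with few reads throughout will generally just fail to reach significance.

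The remaining gene models matter through normalization and dispersion estimation, so I considered whether doubtful annotations could distort either. Standard median-of-ratios normalization already ignores genes with a zero in any sample, and a median across many thousands of genes resists both odd models and very abundant storage protein transcripts. DESeq2 also fits dispersion as a function of abundance, so sparse rows should have little influence on well-expressed enzymes. Cutting the matrix to the panel before fitting would be risky, because a coordinated shift in oil synthesis could be normalized away, but your outline extracts the panel afterward.

Nor do I see a reason to screen out transposon-like models or suspected pseudogenes. They could inflate a genome-wide count, but they cannot enter a fixed list of enzymes supported by cloned cDNAs. Soybean's duplicated loci may lose some reads under unique mapping, but I expect that loss to be similar between siblings, mainly costing power, and filtering would not recover those reads.

I am confident that step 4 needs no special filtering. Drop the rows that are zero in all ten samples, fit the rest, and adjust the panel's raw P values as planned. Report the numbers higher and lower out of 46, with any gene lacking a P value identified as untested. The outline can go ahead.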